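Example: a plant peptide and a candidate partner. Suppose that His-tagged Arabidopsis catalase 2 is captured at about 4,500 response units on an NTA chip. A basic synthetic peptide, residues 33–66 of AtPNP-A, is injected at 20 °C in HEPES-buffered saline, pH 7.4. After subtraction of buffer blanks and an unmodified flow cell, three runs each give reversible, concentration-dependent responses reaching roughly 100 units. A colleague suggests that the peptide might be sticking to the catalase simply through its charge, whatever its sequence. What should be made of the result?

The size of the signal is a useful starting point. A 34-residue peptide weighs roughly 3.8 kDa and a catalase subunit about 57 kDa, so one peptide per subunit on a 4,500-unit surface would give about 300 units. The observed 100 units is a third of that, which is reasonable for a captured protein that is partly occupied or partly accessible. Nothing suggests peptide piling up beyond the available sites, although this alone does not prove specificity.

Charge deserves consideration because the blank cell contains no protein and cannot subtract attraction to catalase. Roughly, 4,500 units in a 100 nm layer corresponds to 0.8 mM subunits, and 100 units to 0.3 mM peptide. For injections of around 10 µM or less, that is at least a thirtyfold enrichment. Catalase is only mildly negative at pH 7.4, contributing perhaps 5 mM of net charge against about 150 mM salt. This would enrich a peptide carrying a few positive charges by only around ten percent. A local acidic patch could do more, but with attraction screened beyond about 0.8 nm, appreciable binding would usually also need a close fit.

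The chip's own carboxylates could also attract peptide. However, the reference shares that matrix, and any NTA left without nickel there is more negative, which would tend to reduce the subtracted response. Loss of captured catalase would likewise produce downward drift rather than reversible, dose-dependent rises.

The result is best read as direct, reversible binding of the peptide to catalase 2 in vitro, with charge alone an unlikely explanation. A scrambled peptide of identical composition should bind much less and would be the appropriate test before sequence specificity is formally claimed. Whether the full-length proteins associate in the plant remains a separate question.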